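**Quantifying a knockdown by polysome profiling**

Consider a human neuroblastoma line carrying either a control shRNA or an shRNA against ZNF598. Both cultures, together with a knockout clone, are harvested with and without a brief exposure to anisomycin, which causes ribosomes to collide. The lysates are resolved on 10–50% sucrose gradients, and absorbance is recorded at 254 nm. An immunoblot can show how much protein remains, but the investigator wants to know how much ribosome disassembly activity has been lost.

The ZNF598-dependent part of the anisomycin response is a fall in polysomes accompanied by a rise in 60S and 80S. Halfmers also appear, but they persist when the gene is deleted.

This distinction determines what to measure. A halfmer is an mRNA bearing complete ribosomes and one additional 40S subunit. Splitting can leave such a particle, but halfmers might also be initiation complexes held in the 5′ untranslated region, an explanation that remains unproven. Counting them makes a good knockdown look weak. Normalisation cannot rescue them, since a signal that barely differs between control and knockout gives an unstable denominator. Conversely, omitting 80S because splitting ought to yield free subunits discards part of the real response.

The procedure has five steps.

1. Beginning near 500 nM anisomycin, choose the exposure time that best separates control from knockout. Collect stressed and unstressed samples of all three cultures.
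2. Express the polysome, 60S and 80S areas as fractions of total ribosomal absorbance. Delimit the halfmer shoulders consistently and tabulate them apart.
3. Subtract each unstressed fraction from its stressed partner to obtain Δ, including for the knockout.
4. For each region, compute percentage inhibition as 100 × (Δcontrol − Δknockdown)/(Δcontrol − Δknockout).
5. Average the regions whose control separation is well above replicate noise. They should agree because they reflect a single redistribution, and for the same reason error bars must come from biological replicates.

Interpretation requires a look at the unstressed profiles, since a knockdown that reduces ribosome loading could resemble one that blocks disassembly. Where baselines move, examine elongation by harringtonine runoff with puromycin labelling, as the polysome-to-monosome ratio cannot establish speed. Expressing the shRNA in the knockout should have no further effect.

The composite score is provisional and rests on deletion in a single cell line. Confirm the directions of change with your own controls, and do not assume that the score is proportional to protein abundance.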